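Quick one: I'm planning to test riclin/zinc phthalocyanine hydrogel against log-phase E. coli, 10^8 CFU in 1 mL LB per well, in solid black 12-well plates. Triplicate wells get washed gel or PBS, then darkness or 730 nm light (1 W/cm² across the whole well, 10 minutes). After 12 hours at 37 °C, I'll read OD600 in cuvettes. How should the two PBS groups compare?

Direct photodamage should be negligible, because E. coli, LB and PBS absorb very little at 730 nm. The black plate, however, absorbs nearly all the light that passes through the liquid.

A well of about 3.8 cm² receives 3.8 W, or roughly 2,300 J in ten minutes. Warming 1 mL from 25 to 60 °C takes only about 150 J. Even with substantial losses to the plastic, air and evaporation, my rough estimate is that the culture reaches 60 °C or more within minutes, which kills E. coli rapidly.

Regrowth could conceal partial killing, since twelve hours lets even a small surviving fraction approach the dark culture's density. Several minutes well above 60 °C, though, would leave few or no survivors.

I therefore expect the dark PBS wells to grow dense and the illuminated PBS wells to read much lower, possibly near the starting OD, without any photosensitizer. Killing in the illuminated gel wells could not then be credited to the gel. Switch to clear plates held off dark surfaces, measure the temperature in an illuminated LB/PBS well, and reduce the irradiance if it exceeds about 40 °C. Plate for CFU immediately after exposure as well.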